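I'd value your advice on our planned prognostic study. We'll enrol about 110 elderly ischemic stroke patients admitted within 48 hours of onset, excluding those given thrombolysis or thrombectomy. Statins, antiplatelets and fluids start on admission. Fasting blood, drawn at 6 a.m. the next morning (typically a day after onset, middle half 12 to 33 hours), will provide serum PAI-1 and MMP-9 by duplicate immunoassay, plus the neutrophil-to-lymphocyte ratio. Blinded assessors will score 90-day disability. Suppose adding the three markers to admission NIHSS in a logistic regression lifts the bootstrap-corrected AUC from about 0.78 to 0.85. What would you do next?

Let's start with what we're measuring. Serum PAI-1 includes protein released by platelets during clotting, and serum MMP-9 includes release from neutrophils. So we're partly reading blood cell content, and MMP-9 may overlap with the cell ratio. That limits claims about the brain, but with consistent clotting times it can still predict outcome.

Could the clock produce our gain? These markers change after stroke, and our delays vary. To manufacture 0.07 of AUC, however, delay would have to drive the markers strongly and also predict disability beyond NIHSS. Severe strokes tend to arrive earlier, but NIHSS already captures much of that, and the fixed 6 a.m. draw controls PAI-1's daily rhythm. The remaining spread is more likely to blur a real association than create one.

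Now suppose the markers carried no information. We'd expect the corrected AUC to stay near 0.78 or slip slightly. Reaching 0.85 is encouraging, although with perhaps 40 to 50 poor outcomes the gain is imprecise. Some could also reflect age or early infection, which would be real prognostic information, but available more cheaply.

So we'd treat this as promising added prognostic value and move to external validation. First we'd check that the gain survives adding age and onset-to-draw time, and whether the two immunoassays improve on the cell ratio alone. Then we'd freeze the model and serum protocol and test discrimination, calibration and clinical benefit in a larger, independent cohort without reperfusion treatment, expecting a somewhat smaller gain.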